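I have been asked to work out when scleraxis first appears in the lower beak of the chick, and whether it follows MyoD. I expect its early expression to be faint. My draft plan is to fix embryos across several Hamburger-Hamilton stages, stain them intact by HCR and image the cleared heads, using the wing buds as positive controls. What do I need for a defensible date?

An onset date comes from the first stage at which signal becomes visible, so it depends on my preparation. In E11.5 mice, whole-mount jaws lack Scx signal even when doubled probe stains ribs and limb, yet fresh-frozen sections reveal weak facial expression. Chick may differ, but bright wings cannot vouch for a blank beak.

I'll start by freezing unfixed heads in OCT, cryosectioning, running both probes on the slide and imaging uncleared by confocal, against a no-probe control. Stages that look blank in whole mount go on my cutting list too.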